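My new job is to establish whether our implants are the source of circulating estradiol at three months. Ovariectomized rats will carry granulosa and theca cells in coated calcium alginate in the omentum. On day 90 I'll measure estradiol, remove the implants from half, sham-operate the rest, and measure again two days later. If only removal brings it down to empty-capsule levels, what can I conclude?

An ovarian remnant is the familiar worry, but it would keep secreting after the implant came out.

These will be old implants, and a long stay in the body may change a carrier and the output of its cells. Estradiol from this kind can dwindle after day 40-60, possibly through calcification, with progesterone and gonadotropins giving no warning. Findings vary by lab, so a claim of constant output would need weekly checks through day 90.

My question, however, concerns only the source. Both groups will have aged equally, and a slow partial decline can't produce an abrupt drop confined to the removal group. I'll run the comparison as planned and, given that result, conclude that the implants were supplying the estradiol above background.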